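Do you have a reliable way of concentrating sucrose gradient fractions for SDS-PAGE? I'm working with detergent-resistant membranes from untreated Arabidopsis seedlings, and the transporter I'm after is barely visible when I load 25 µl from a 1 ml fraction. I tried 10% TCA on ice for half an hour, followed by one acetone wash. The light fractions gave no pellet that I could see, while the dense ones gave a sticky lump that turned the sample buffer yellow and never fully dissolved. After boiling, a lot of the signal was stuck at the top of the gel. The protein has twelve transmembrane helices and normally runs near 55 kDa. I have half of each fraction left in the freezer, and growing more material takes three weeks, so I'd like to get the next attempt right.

I would skip TCA and pellet the membranes. Dilute each light fraction at least fivefold in cold detergent-free buffer with protease inhibitors, then spin at 100,000 to 200,000 g for an hour at 4°C. Mark where the pellet should be, as it may be invisible, and dissolve it in 25 to 30 µl of reducing 2× SDS sample buffer. Warm at 37°C for 30 minutes and don't boil, since boiling aggregates multipass transporters and probably caused the signal at the top of your gel. If some still sticks, include 4 to 6 M urea.

The dense fractions contain solubilised protein that won't pellet, so use methanol/chloroform precipitation after diluting them about fourfold. Per volume of diluted sample, mix in four of methanol, one of chloroform and three of water. Spin, discard the upper phase without touching the interface, add three to four volumes of methanol, spin again and dry only briefly. This avoids the residual acid that turned your buffer yellow and removes the sticky sucrose. For a quantitative comparison across the gradient, use this method on every fraction.

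Before thawing anything, rehearse on spare microsomes or crude extract in sucrose, alongside an equivalent unconcentrated sample to check recovery. If the signal is marginal, pool the two or three fractions around the floating band.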